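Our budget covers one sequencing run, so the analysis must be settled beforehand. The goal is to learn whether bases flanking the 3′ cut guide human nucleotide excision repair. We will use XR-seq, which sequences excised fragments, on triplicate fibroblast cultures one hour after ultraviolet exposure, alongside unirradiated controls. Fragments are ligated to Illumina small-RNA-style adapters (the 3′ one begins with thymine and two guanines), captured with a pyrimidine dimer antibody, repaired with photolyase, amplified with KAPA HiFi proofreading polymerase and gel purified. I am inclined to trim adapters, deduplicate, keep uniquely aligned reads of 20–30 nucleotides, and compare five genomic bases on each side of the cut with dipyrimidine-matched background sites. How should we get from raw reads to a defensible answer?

The cut is inferred from where each insert ends, so anything that selects or moves that end could imitate a repair preference. Deduplication seems harmless, because reads spread across billions of positions rarely coincide by chance. Unique alignment excludes repeats, but that largely cancels if background fragments pass through the same filter.

Ligation matters more. Ligases favor some terminal bases, which could distort the five positions inside the fragment identically in all three replicates. Unirradiated controls contain too few excision products to reveal this. The five outside positions never meet the ligase, so at first they look safe.

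However, the adapter begins with thymine and two guanines, and the standard PCR primer ends in their complement. If an insert contains that triplet near its end, the primer's tip could pair there while its body holds the adapter, looping out the intervening bases. Proofreading would not reject a correctly paired tip, and could trim a mismatched one to allow partial matches. The product would be a shortened insert followed by a perfect adapter. A 27-nucleotide fragment losing four bases still passes the length filter and aligns, placing the triplet just beyond the apparent cut. Since a given triplet occupies roughly one site in 64, truncating only 2 percent of reads would about double its frequency there. Dipyrimidine matching would not remove that signal. I cannot predict how often this happens, but consider it a serious risk.

I would trim once, requiring a long adapter match, then align, deduplicate and compare each replicate with background matched for dipyrimidine position, separately by read length. Two precautions should be fixed beforehand. First, spike in synthetic dimer-containing fragments of known length with randomized ends before ligation, to measure both end bias and shortening. Second, repeat the comparison after excluding sites with adapter-like downstream bases from both reads and background. Only a preference that exceeds the spike-in bias and survives that exclusion should be credited to the repair machinery.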